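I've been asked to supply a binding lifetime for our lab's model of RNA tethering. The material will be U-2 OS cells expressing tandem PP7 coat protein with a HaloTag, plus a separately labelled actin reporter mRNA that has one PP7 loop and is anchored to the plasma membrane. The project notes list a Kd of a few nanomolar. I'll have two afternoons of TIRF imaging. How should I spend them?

This protein's visits to a lone loop average only about 3.6 s here, whatever the Kd suggests, so a leisurely time-lapse would skip most of them. My first afternoon goes to sparse labelling and 100 ms frames, quicker if visits don't cover several frames. I'll segment the traces and take the on-times where the RNA stays visible.

The second goes to an eightfold laser series and a roughly tenfold weaker loop. If extra light shortens dwell, I'll reduce it and supply a lower bound. If only the weaker loop does, the model gets my value as approximate residence time.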